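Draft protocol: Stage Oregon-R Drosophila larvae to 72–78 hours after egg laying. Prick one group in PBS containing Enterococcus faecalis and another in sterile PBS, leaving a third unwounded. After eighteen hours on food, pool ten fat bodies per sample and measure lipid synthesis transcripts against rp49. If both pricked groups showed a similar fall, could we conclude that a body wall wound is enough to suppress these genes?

Comments: Both treatments breach a compartment under pressure, and the measurement comes from something inside it. Such a breach can displace and tear the contents, so two groups may agree because they share an unintended injury.

Gut and fat body regularly burst from larvae pricked in PBS, and adding bacteria is no reason to expect otherwise. Sterile wounds really can shift lipid transcripts, but this design couldn't separate that response from direct damage to the fat body. You could overstate what the body wall wound does.

Treat this as a problem of the medium, since careful needling won't reliably solve it. Mineral oil keeps the organs in, an unexplained benefit for which no rates are available. Pilot this version:

1. Dip rinsed larvae for infection briefly in bacteria at an OD600 of 10.
2. Move them into 50 µL of mineral oil on about eight parafilm sheets. Put each control group in its own clean oil.
3. Puncture the two wounded groups laterally in abdominal segment 7 or 8.
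4. Keep all three groups in oil on ice for ten minutes.
5. Reject larvae with extruded tissue, return the others to food, and sample wounded animals only if they show a melanized clot.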